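A black pellet warns that B16F10 mouse melanoma cells have grown too crowded. They can pass a viability test and still form small tumours, or none, probably because they have matured and slowed. More generally, cells can satisfy an acceptance check while retaining effects of their earlier culture that spoil the next step.

Keep this in mind when approving retentostat schedules like this one.

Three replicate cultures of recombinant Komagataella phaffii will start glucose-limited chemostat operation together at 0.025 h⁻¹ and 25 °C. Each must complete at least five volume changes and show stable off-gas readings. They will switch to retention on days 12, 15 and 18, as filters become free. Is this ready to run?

Steady state is our acceptance check, and extra chemostat days correspond to the crowding, although we have no colour change to warn us. Averaging these runs would probably overstate maintenance relative to a day-12 switch.

The schedule needs revising. In this yeast, switching on day 18 instead of day 12 can nearly double maintenance and lower viability and biomass yield. The cause is unknown, the evidence comes from one strain, and day 15 is uncharted.

1. Fix each switch date, and start its chemostat twelve days before.
2. If a filter will be late, postpone inoculation.
3. Confirm steady state and switch at about seven volume changes.
4. Record each duration, and analyse any overrun separately.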